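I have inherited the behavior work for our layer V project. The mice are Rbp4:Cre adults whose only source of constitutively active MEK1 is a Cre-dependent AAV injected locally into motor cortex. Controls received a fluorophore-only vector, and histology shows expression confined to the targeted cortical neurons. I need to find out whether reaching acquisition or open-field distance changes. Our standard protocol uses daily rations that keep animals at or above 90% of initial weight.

Is there any reason to change the feeding? There would be if this driver were crossed to an inherited active MEK1 allele. Cre then switches it on in liver too, the liver enlarges, mild restriction can be fatal, and low activity may be systemic. Here the construct is expressed only in cortex, so liver Cre has no MEK1 transgene to activate.

I will use our standard rations with routine weight and health checks. Any open-field difference from the vector controls can be read as an effect of the cortical manipulation.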